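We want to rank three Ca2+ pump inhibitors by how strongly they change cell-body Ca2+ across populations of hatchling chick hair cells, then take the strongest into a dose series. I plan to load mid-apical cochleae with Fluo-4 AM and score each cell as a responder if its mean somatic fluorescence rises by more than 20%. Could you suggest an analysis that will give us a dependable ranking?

Score the lower half of each soma, excluding puncta. Breaking tip links before loading roughly halves its fluorescence, while the punctate top appears unchanged, albeit only in example images and single-cell profiles. An unresponsive top could pull real responders below your cutoff.

Check first by imaging loaded cells at non-saturating gain before and after 100 µM tubocurarine, alongside a sham. If neither half dims against sham, examine loading and transduction. If both dim equally, whole-soma scores will do. If the lower dims more, rank the inhibitors using that half.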